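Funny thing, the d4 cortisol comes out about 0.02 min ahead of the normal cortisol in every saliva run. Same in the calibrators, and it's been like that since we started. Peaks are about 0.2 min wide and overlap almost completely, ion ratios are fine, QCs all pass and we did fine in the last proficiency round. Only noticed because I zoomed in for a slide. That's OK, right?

Yes, that's normal. Deuterated compounds often elute slightly earlier on reversed phase columns because deuterium makes them interact a little more weakly with the stationary phase.

It only matters when the separation is large enough for the analyte and internal standard to experience different ion suppression. Your shift is about a second, a tenth of the peak width, so they see essentially the same matrix. Its consistency, along with your ion ratios, QCs and proficiency result, says the d4 is doing its job, and there's nothing to change.

If anyone asks about the slide, it's the deuterium isotope effect on retention.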